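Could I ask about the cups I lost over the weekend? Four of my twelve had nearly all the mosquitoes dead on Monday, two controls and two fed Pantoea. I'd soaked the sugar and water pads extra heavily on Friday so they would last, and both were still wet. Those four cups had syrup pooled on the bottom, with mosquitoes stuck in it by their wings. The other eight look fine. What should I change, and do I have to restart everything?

You probably don't need to restart. The oversoaked pads almost certainly dripped, and the mosquitoes got trapped in the syrup. Losses followed the pooling and hit both groups equally, so they don't point to Pantoea.

Keep the other eight going, after checking their floors and moving the mosquitoes out of any sticky cups. Exclude the four flooded cups as a husbandry failure, or censor their mosquitoes at Friday's count in a survival analysis. Apply the same rule to both groups and report it. If you started with six cups per group, four each may be enough for a large effect. For a subtle one, add another batch with its own controls and include batch in the analysis.

From now on, wet the pads and squeeze them until they no longer drip when lifted, then lay them on the mesh under a small upturned dish to slow drying. Line each cup floor with filter paper to catch stray drops. For weekends, use an upright, secured tube holding 5 to 10 mL of 10% sucrose with a snug cotton wick, and another for water. Try this on an empty cup first, to check that it stays damp until Monday without leaking.

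If the Pantoea meal needs to be fresh, arrange a weekend change or give every cup plain sucrose for those days.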